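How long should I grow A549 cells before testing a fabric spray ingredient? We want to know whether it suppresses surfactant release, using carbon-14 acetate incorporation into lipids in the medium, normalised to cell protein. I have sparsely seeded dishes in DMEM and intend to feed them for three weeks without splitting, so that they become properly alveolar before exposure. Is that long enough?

It is too long, because your controls would have little secretion left to suppress. Secretion per unit protein peaks around day 7, and phosphatidylglycerol synthesis dwindles to almost nothing by day 25. Older monolayers stop dividing and store lipid, which looks like maturation, but their metabolism is failing and many cells are dying.

Seed about 3,000 cells per square centimetre, label in serum-free medium from day 5, and time your exposure for collection on day 7. The exact peak is uncertain, so first compare untreated dishes on days 4, 7 and 10.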